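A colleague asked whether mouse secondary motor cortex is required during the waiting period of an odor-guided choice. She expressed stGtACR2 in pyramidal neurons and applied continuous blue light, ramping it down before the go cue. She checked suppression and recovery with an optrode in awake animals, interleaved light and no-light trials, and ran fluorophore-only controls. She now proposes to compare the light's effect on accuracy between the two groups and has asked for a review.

The design is appropriate, and the comparison can proceed as proposed.

One concern with brief cortical silencing arises when an excitatory opsin such as ChrimsonR is pulsed in GABAergic neurons. Driving those cells rapidly can keep the surrounding circuit quiet well after the light ends, so that a deficit is credited to the wrong period. Such experiments need a search for the lowest pulse rate that silences the region.

Her opsin, however, is stGtACR2, a light-gated anion channel located in the pyramidal neurons themselves. It inhibits them directly, and no interneuron population is being driven with a train. The reason for using sparse pulses is therefore absent. Continuous illumination is standard for this tool, and replacing it with brief flashes at 10 Hz could let firing escape between them. Her ramp is a sensible precaution against rebound, and her recordings are the usual check on efficacy and timing.

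She should calculate each mouse's accuracy difference between light and no-light trials, then compare those differences between opsin and control groups, treating the mouse as the unit of replication.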